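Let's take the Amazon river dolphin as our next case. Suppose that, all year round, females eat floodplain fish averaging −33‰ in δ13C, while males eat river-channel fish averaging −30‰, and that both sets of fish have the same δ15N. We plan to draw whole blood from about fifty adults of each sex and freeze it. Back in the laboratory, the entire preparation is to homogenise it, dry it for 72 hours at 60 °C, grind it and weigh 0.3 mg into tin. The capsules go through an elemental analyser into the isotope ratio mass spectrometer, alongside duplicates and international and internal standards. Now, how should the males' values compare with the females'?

Your instrument measures CO2 from all the carbon in the capsule, so without extraction it sees blood lipid as well as protein. Lipid is roughly 6–8‰ lighter than protein, and fattier blood in females, perhaps during pregnancy or lactation, could mimic a floodplain diet. But whole blood is overwhelmingly protein, with lipid making up only a few percent of its dry mass. Creating or erasing a 3‰ gap would require the sexes to differ by roughly 40 percentage points in the lipid share of their blood carbon. If their diets were identical, you would expect lipid to separate them by a few tenths of a per mil at most. Your C:N ratios will provide a check.

Blood also integrates diet over weeks to months, which could blur a seasonal difference, but your diets hold all year, so both sexes should be at equilibrium.

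You should find males about 3‰ higher in δ13C than females, with essentially the same δ15N. Allowing a rough diet-to-blood enrichment of 1‰ in both sexes, that puts males near −29‰ and females near −32‰. The gap is more certain than the absolute values, and your preparation is adequate to show it.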